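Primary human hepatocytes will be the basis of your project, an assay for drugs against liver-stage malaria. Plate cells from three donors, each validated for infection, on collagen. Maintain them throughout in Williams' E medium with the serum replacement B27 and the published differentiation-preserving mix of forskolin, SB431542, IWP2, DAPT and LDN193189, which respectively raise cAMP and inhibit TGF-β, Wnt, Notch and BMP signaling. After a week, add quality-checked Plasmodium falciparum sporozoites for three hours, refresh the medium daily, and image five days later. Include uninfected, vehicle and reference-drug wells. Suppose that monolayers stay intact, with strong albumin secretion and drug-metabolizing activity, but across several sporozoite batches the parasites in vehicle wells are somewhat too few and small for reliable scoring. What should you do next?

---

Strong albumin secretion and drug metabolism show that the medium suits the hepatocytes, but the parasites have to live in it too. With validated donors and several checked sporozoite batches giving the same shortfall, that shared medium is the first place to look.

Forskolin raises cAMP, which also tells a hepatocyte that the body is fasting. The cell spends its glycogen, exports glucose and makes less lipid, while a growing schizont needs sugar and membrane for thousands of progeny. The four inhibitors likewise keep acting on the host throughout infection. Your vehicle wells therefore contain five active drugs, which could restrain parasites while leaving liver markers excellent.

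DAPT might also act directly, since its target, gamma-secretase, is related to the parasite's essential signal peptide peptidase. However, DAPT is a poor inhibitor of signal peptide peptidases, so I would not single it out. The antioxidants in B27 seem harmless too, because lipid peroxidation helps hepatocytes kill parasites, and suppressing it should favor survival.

Would washing the compounds out at infection be a sufficient test? By then the cells would have spent a week adapting to them, and that state might persist. A failed washout would therefore not clear the mix. Some wells must never receive it.

Whether such cells stay susceptible cannot be worked out from your protocol. What has been found experimentally is that B27 medium alone preserves susceptibility for about an extra week, and that the full mix tends to add nothing or make parasites fewer and smaller. Some ingredients nevertheless help individually. The evidence is limited and the cause unresolved, so my concern about forskolin remains a suspicion.

From the day after plating, compare B27 medium alone with the full mix and with single additions of 0.5 µM IWP2, 10 µM SB431542 or 5 µM DAPT. Match donors and sporozoite batch, and choose by parasite number and size on day five. I think a simpler medium will probably do better, though I cannot say by how much.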